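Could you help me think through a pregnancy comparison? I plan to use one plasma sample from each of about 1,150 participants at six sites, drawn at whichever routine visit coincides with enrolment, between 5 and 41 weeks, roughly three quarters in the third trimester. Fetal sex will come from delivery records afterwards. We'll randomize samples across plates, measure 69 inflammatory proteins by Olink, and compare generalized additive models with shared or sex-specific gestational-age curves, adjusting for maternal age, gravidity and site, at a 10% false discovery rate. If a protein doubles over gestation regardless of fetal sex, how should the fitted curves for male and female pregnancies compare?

I'll imagine that the curves came out different for a protein that really behaves identically in both sexes, even though every plate passed quality control. The fault would probably lie before the assay, where plate randomization can't reach.

My first suspect is who gets sampled when. Each woman contributes one point, so women enrolling at 8 weeks may differ from those enrolling at 38, and early visits may involve different delays before centrifugation. Either could bend the gestational curve. To separate the sexes, though, these factors would have to be associated with fetal sex, which has little plausible influence on routine enrolment or tube handling. Both curves should inherit essentially the same distortion.

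Gestational dating could differ by sex, because ultrasound tends to date the slightly larger male fetuses as older. But the discrepancy is roughly a day or two. For a steady doubling over 36 weeks, that amounts to less than 0.01 log2 units, which is negligible.

Then I wonder about the thin early data. Only about 290 samples precede the third trimester, or roughly 145 per sex, so separately fitted curves could visibly diverge at the earliest weeks. Their intervals will also be wide there, and the formal model comparison should usually recognize that divergence as noise.

I therefore expect the male and female curves to have essentially the same shape, each rising by about 1 NPX unit on Olink's log2 scale, provided the protein is within the assay's measurable range. They should overlap if baseline levels match, or run parallel if there is a constant sex difference, so I'd include a sex main effect in both models. The sex-specific curves should give no meaningful improvement over the shared curve, apart from the occasional chance finding that a 10% false discovery rate allows.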